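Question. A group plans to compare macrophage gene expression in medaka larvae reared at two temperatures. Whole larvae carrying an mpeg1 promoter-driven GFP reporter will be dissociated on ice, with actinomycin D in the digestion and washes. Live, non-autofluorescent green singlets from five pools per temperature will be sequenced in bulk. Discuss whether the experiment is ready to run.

Model answer. The obvious concern is transcription provoked by dissociation, but the cold and the inhibitor already limit that.

The weaker point is that cell type is inferred from one marker, with no evidence that it is exclusive throughout this animal. Markers earn their reputations in limited surveys, and populations that were never examined may share them. Thus antibody beads meant for astrocytes in juvenile mouse brain also retrieve cells of the myelin-forming lineage, probably because some display the same antigen, and myelin transcripts end up assigned to astrocytes.

Here the green gate does the beads' job. Any other green population would add its genes to the macrophage profile. If temperature altered its abundance, the group would report regulation that no macrophage had undergone.

In zebrafish, even at five days, whole-larva mpeg1.1:GFP sorts contain metaphocytes, dendritic-like cells, NK-like cells and neutrophils. These express the gene themselves, so gating on GFP and against autofluorescence retains them. In medaka this is a suspicion, but enough to require independent evidence of identity before bulk profiling. The group should sequence single green cells from both temperatures. If essentially all are macrophages, it can proceed. Otherwise it should validate a second macrophage reporter and sort double-positives, or use single-cell sequencing throughout and sum the macrophage counts for each pool.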